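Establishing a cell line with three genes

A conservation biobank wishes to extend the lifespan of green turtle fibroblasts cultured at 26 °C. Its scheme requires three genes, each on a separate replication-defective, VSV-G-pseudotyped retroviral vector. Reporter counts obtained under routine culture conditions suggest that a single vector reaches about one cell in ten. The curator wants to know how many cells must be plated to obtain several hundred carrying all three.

Infect at 37 °C for 12–20 hours, return the cells to 26 °C in fresh medium, and remeasure efficiency before calculating cell numbers. Mammalian retroviral vectors perform poorly in cool cultures, and the loss compounds. With independent infections at efficiency p, the number to plate is the target divided by p³. One-in-ten delivery gives one triple recipient per thousand cells, whereas one-in-three would give nearly forty. The gain is uncertain in a new species, so first check reporter delivery and recovery at 26, 30 and 37 °C, working at biosafety level 2.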